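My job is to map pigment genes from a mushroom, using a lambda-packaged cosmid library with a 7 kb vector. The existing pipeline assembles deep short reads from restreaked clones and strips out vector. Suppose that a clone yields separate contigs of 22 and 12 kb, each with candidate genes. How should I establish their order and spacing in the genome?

Asking for order and spacing assumes that one recovered object holds one original unit. Wherever units can join unnoticed, their combined contents get assigned to a single oversized individual. Purified gene-delivery particles do this in light scattering: they clump, probably through surface sugars, and each clump registers as one large particle.

Here the clump would be the cosmid and the particles would be genomic fragments. I could draw a compact pigment cluster from pieces of different chromosomes.

Fosmids can carry two inserts alternating with two full backbones, which short-read assembly merges and vector stripping hides. For cosmids this is my suspicion, but the ligation and packaging are similar. A respectable 34 kb of insert doesn't rule it out, since the double construct would be a packageable 48 kb.

I'll therefore assemble the whole circle from long reads, keeping the vector and demanding reads that span each backbone and both flanks. An enzyme cutting only once per backbone should then give fragments near 29 and 19 kb if there are two inserts. I'll report order and spacing only if the contigs join without intervening vector.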